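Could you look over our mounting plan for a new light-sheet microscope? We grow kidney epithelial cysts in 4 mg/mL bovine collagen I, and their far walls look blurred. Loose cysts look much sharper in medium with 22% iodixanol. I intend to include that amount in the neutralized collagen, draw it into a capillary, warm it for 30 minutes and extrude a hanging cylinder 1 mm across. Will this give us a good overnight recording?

Expect that mixture to run out as liquid. As little as 3% iodixanol can prevent collagen from gelling at 37°C by inhibiting fibril assembly, although gelling ability returns once it is removed.

Fill the capillary without iodixanol and warm it for 30–60 minutes until set. Then extrude into isotonic medium with 22% iodixanol, exchange the bath two or three times, and allow roughly an hour for equilibration. Image in that medium.

Iodixanol's effect on existing fibrils is uncertain, so first check that a soaked, cell-free cylinder hangs intact overnight.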